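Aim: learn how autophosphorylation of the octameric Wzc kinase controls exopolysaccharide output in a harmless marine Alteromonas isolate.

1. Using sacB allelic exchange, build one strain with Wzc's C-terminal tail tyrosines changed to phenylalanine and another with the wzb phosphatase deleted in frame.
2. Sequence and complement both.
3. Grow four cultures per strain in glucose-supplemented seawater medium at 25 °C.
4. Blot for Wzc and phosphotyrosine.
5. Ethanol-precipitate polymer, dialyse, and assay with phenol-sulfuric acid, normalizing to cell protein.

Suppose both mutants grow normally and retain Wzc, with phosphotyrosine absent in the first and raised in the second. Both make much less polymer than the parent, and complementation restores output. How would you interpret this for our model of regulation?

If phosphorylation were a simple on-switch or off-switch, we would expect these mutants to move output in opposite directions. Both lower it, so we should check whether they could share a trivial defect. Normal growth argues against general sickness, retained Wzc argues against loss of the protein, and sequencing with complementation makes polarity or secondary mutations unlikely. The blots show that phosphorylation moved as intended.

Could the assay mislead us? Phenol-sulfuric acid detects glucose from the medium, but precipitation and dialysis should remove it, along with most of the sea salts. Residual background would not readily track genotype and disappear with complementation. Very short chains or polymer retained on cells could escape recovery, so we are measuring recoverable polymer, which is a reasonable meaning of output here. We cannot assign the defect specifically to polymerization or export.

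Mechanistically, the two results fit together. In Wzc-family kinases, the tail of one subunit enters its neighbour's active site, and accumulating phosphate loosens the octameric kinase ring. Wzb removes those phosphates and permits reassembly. That would suggest cycling, but only if the mutants are trapped in opposite states. Does a phenylalanine tail really hold the ring together as an unphosphorylated tyrosine tail does? Phenylalanine lacks the hydroxyl, which is the very group that the neighbouring active site positions for phosphorylation. If that hydroxyl helps anchor the tail, removing it could break the same contact that adding phosphate breaks. Both mutants would then have loosened rings, and both would make little polymer even if phosphorylation were a simple off-switch.

Our controls cannot exclude this. The blots report phosphate and abundance without showing assembly, and complementation would restore output under either model. We need Wzc that has no phosphate but keeps its tyrosines.

I would withhold the cycling conclusion and change the catalytic Walker A lysine to alanine, leaving the tail intact, in both the parent and the wzb deletion. If output is maintained or raised, and the double mutant loses phosphotyrosine and matches the inactive kinase, phosphorylation is inhibitory and the phenylalanine mutant misled us. If output falls despite retained Wzc, cycling remains possible, though impaired nucleotide binding could also explain it.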